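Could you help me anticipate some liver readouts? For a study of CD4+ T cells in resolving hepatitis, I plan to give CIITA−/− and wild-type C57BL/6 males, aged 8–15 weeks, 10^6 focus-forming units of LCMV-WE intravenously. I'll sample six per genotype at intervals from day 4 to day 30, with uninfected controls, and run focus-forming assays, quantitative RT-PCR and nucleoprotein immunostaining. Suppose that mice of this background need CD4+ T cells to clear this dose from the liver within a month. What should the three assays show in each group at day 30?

CIITA drives MHC class II expression, so the knockouts select very few CD4+ T cells in the thymus and present antigen poorly to those that remain. Could other effects of losing CIITA change the outcome? They would have to restore clearance without CD4+ help, and there is little reason to expect that. Mouse class I expression and CD8+ T cell development are largely preserved, while the class II defect on B cells and dendritic cells disables the same helper pathway. Given your premise, the knockouts should fail to clear the virus.

At day 30, wild-type livers should have no detectable infectious virus, viral RNA far below its peak (traces can outlast infectivity), and little or no nucleoprotein staining. Uninfected controls of both genotypes should be negative in all three assays. CIITA−/− livers should remain positive in all three, with readily measurable focus-forming units, much more viral RNA than wild type, and persistent nucleoprotein-positive cells, including hepatocytes.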